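A cultured cell is logged as "cycling", meets a chemical stress, stops dividing and survives. Its survival is still credited to the cycling group. With enough such converts, that group does almost as well as cells that were resting all along, and we underrate the protection that rest gives.

Similarly, in the kidneys of Fabry mice, enzyme therapy clears one class of stored lipid while others, inexplicably, remain. Measure the total, and a better therapy barely stands out. Both figures lump unlike things together.

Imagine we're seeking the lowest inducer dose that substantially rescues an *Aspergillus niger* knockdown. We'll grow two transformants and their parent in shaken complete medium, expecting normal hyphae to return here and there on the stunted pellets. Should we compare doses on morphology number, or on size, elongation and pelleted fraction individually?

Morphology number also lumps things together, so improvement in one can vanish into the whole. Falling aspect ratio corresponds to the cleared lipid, and raises the score. Solidity, which drops as edges turn shaggy, closes the gap again, like our converts. We might keep raising the dose long after it had begun working.

Take the individual measurements. Uneven return of healthy hyphae can cost as much in solidity as the pellet gains by rounding, leaving the score stationary. For each dose, find how far diameter, aspect ratio and pelleted percentage lie from the matched parent, and rank on those. If solidity seems to worsen, go to the images first, since you may be seeing recovery.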